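A cleanup step biases a comparison when the material it removes differs between groups. In flies lacking parkin, a chemical mark accumulates on damaged mitochondria. Purifying mitochondria conceals most of this accumulation, probably because swollen or broken organelles sediment abnormally and are thrown out, so mutants look nearly normal.

Likewise, washing salt from a soil's dense mineral fraction carries off some of the carbon to be measured. The loss varies among soils, so an apparent difference in carbon storage may partly reflect the washing.

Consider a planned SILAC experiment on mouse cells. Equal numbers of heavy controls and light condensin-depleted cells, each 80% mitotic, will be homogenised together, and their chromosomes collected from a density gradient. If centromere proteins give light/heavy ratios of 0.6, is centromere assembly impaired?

The treatment alters the very structure being purified, so recovery may change along with composition. Like damaged mitochondria, depleted chromosomes could miss the collected band, making normal centromeres seem deficient. Chicken chromosomes lacking condensin are under-recovered about twofold, probably from fragility, but mouse cells need their own check.

Chromosome purification, unlike soil washing, is indispensable. First compare DNA yield per mitotic cell in separate pilot isolations. Comparable yields permit early mixing. If the mutant yields less, do not rely on histone normalisation alone. Prepare the populations independently, combine equal masses of chromosomal DNA, verify histone ratios near one, and finally divide each ratio by that of H4.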